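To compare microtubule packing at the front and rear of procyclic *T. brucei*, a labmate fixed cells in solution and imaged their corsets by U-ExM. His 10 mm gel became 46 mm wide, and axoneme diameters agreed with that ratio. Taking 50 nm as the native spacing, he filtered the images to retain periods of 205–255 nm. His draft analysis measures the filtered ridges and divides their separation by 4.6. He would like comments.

Those ridges may be artefacts, since a narrow filter can make stripes out of noise. Expect the real corset period near 300 nm, outside his band. This array appears to expand about sixfold even when the gel, cell length and circular axonemes point to roughly 4.7-fold. One structure cannot calibrate another.

He should return to the unfiltered stacks and average the corset planes in about ten flat patches near the coverslip, including both cell ends. In each two-dimensional Fourier transform, he should look perpendicular to the microtubules across 0.8–2 times his 230 nm prediction, or about 185–460 nm. He should record the strongest band's limits as 1/frequency, then check that its inverse transform shows the original stripes while the remainder largely does not.

Only then should he narrow the filter around the measured mean, keeping room for patch variation. His measurements take priority, as evidence for 300 nm is limited to one protocol. Division by 4.6 may overstate native spacing, so he should report the expanded period, that period divided by 50 nm, and the gel factor.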